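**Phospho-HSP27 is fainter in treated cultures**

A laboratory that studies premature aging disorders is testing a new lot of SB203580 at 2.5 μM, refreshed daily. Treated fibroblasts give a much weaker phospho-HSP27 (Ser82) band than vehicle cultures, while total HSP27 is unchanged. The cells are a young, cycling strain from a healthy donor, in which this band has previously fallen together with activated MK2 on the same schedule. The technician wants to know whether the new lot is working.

This pattern arises because p38 activates MK2, which in turn phosphorylates HSP27 at Ser82. When the drug blocks p38, the phosphorylated form declines while the amount of HSP27 protein stays the same.

The readout can mislead when something other than MK2 keeps the site phosphorylated. That appears to happen in some Rothmund–Thomson fibroblasts, where the band can persist despite successful inhibition. Such cultures need a total MK2 blot, read by the loss of its upper, activated band. Here, however, the cells are a normal strain in which phospho-HSP27 is already known to follow MK2 under this very dosing schedule, and the signal has dropped as expected.

**Action:** Read the blot in the ordinary way. Divide the phospho-HSP27 intensity by total HSP27 for each sample, compare the treated value with its paired vehicle value, and record the decrease as evidence that the new lot inhibits p38. File the image with the lot number and continue at 2.5 μM. No additional blot is needed.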